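Dear student,

A frog's female-specific chromosome can carry a striking block of repeated DNA, while sequencing finds almost equal amounts of that repeat in both sexes. Copies spread over the other chromosomes simply outnumber those in the block.

A neuron driven by an oscillating current can be similarly overlooked. If it fires at both the crest and the trough, averaging its spike phases gives almost zero, however faithfully it responds. Whether by dilution or opposition, combining parts hides something strong.

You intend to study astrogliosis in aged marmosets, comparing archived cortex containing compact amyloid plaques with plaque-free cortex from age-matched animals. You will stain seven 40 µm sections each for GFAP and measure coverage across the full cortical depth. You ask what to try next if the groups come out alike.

Your outline would combine unlike parts too. Astrocyte clusters correspond to the frog's block, and intervening tissue to the other chromosomes. Should that tissue lose GFAP, it would oppose the clusters as trough opposes crest, and you might wrongly dismiss gliosis. In amyloid mouse hippocampus, coverage can even fall below wildtype. Only some labs see this, so for marmosets it remains a hunch to test.

Return to your thresholded masks and keep only large connected objects. Try 1400 µm², the mouse starting value, and tune it on coded images to preserve clusters while dropping most lone cells. Then report clustered beside total coverage for each cortical subregion. More clustered coverage without a higher total would suggest focal gliosis, provided that nearby cutoffs agree.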